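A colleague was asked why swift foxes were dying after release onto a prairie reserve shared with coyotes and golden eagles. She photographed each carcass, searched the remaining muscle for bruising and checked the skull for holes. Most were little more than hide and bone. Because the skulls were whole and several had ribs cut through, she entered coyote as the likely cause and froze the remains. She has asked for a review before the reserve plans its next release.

Open every mouth before accepting these entries. A fox seized by an eagle may bite back, and the feathers can stay in its mouth after the killing wounds have been eaten. Birds can strip a fox within hours, so a search for bruising alone tends to undercount eagle kills. Reexamine the remains in this order.

1. Once the head has thawed, and before handling it further, record whether the jaws are closed. Consult the field photographs too, since material behind closed jaws is less likely to have entered after death. Inspect the teeth, cheeks, tongue and back of the throat. Photograph feathers in place, lift them with clean forceps and store them dry, apart from any found nearby. Keep foreign hair, although its value is untested.
2. Swab wound margins for DNA, then skin the head, neck and forequarters. Search the nape and shoulders, including the underside of loose hide, for punctures with hemorrhage. Distinguish talon wounds from paired canine marks with crushing.
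3. Examine the skull, remembering that an eagle can leave it whole.
4. Look for tooth marks on the ribs. Feeding eagles also sever ribs, and even a chewed rib shows only who ate.
5. Have the feathers identified by a specialist or by DNA, because foxes eat birds and scavenging corvids shed feathers.

Enter eagle predation where talon wounds bled, and probable eagle predation where the mouth holds eagle feathers and nothing points to another killer. Change entries based only on feeding damage to undetermined. An empty mouth rules nothing out, and ample fat argues against starvation without proving predation.

These signs come from very few Arctic foxes, their error rates are unknown, and they apply only tentatively to swift foxes. Compare each verdict with tracks, signs of struggle and any camera images, and give the reserve totals with and without probable cases.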